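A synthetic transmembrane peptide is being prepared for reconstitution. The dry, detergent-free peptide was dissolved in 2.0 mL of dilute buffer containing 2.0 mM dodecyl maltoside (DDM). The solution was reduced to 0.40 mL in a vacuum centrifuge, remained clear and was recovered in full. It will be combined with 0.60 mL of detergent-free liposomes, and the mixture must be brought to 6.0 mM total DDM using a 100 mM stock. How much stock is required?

Begin by asking how detergent could have left the sample. When a solution is concentrated by ultrafiltration, some may leave in the filtrate, and comparing micelle mass with the nominal cutoff does not tell you how much. Dilute DDM, despite micelles of roughly 70 kDa, can pass almost freely through a 50 kDa polyethersulfone concentrator while accumulating in a regenerated cellulose one of the same rating. Such samples need a retention factor measured for the device and starting concentration.

This sample was concentrated by evaporation. It met no membrane and produced no filtrate, and DDM is not volatile. All the detergent is therefore still present, and the ordinary calculation is correct.

First, find the amount of DDM. Since 1 mM is 1 µmol per mL, the original solution contained 2.0 mL × 2.0 mM = 4.0 µmol. In 0.40 mL this gives 10 mM, the fivefold rise expected from the change in volume. Add nothing for peptide-bound detergent, because the peptide brought none with it, and whatever it has since bound is part of the same 4.0 µmol.

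Second, find the amount the mixture needs. The sample and liposomes together occupy 1.00 mL, which at 6.0 mM requires 6.0 µmol. The shortfall is 2.0 µmol.

Third, calculate the addition, allowing for the volume of the stock itself:

stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration).

This gives 2.0 µmol / 94 mM = 0.0213 mL, or about 21 µL.

Finally, check the arithmetic. The stock supplies 2.13 µmol, making 6.13 µmol in 1.021 mL, which is 6.0 mM. Combine the sample with the liposomes, add 21 µL of stock and proceed with the reconstitution.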